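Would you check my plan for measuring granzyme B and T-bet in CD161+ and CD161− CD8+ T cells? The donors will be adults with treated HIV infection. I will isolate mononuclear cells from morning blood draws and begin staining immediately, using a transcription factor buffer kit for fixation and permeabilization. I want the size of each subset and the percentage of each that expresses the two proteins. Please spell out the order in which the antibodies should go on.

Put CD161 in the surface mix, before fixation, as you normally would.

The order becomes a concern when cells are stimulated first. Twelve hours of PMA/ionomycin with brefeldin A and monensin lowers the fraction of CD8+ T cells staining for surface CD161, and such experiments call for comparing that stain with one done after permeabilization. Your cells go directly from isolation to staining. Surface staining is suitable for resting cells, and permeabilizing them afterward to reach other proteins doesn't change that.

1. Count the isolated cells and distribute them among the full panel and the controls. Include fluorescence-minus-one tubes for CD161, granzyme B and T-bet, and prepare single-color compensation controls.
2. Label with a fixable viability dye according to its instructions, then wash.
3. Block Fc receptors and stain CD3, CD8 and CD161 on the intact cells. Use your titrated amounts and fluorochromes that tolerate the kit's fixative.
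4. Wash away unbound antibody, then fix and permeabilize as the kit directs.
5. Add the granzyme B and T-bet antibodies in permeabilization buffer and incubate in the dark for the supplier's recommended time.
6. Wash twice in permeabilization buffer, resuspend and acquire, keeping instrument settings consistent between donors.
7. Gate on single, live CD3+ CD8+ lymphocytes. Use the fluorescence-minus-one tubes to divide them by CD161 and to set the two intracellular gates.
8. Express each CD161 subset as a percentage of CD8+ T cells. Then express granzyme B+ and T-bet+ cells as percentages of their own subset.

Describe the result as surface CD161 on unstimulated cells. You have no need to spend sample on a second staining order, so run every donor with this standard sequence.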